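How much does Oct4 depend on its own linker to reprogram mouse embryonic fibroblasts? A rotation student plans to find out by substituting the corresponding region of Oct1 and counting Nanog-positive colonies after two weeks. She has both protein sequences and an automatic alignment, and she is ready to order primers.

The basic cluster following a POU linker can differ in length between paralogs. If the donor's has k extra residues, counting back equally from the homeodomain imports k positive charges as "linker". Even one may erase a chimera's remaining activity.

Therefore, mark each complete cluster, align both ends, and place a gap inside the shorter. Join the last donor residue before its cluster to the first residue of Oct4's cluster, even if protein length changes. Evidence covers only one paralog pair, so compare any alternative junctions alongside wild type at matched expression.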